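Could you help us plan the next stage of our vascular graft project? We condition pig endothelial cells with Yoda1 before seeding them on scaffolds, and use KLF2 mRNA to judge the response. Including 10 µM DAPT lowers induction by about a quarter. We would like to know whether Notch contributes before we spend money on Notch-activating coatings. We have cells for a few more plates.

Most people would first repeat the DAPT comparison until the difference was convincing. More replicates cannot identify its cause, because DAPT can also blunt the calcium signal from Yoda1 by roughly 30%. Whether pig cells share this effect needs checking.

Use your first plate for fura-2 recordings, with and without Yoda1, under vehicle, DAPT and 5 µM GI254023X. Keep your usual dosing schedule. Integrate each baseline-corrected 340/380 trace over the same period, including the sustained phase, and subtract its unstimulated partner. The fraction lost equals 1 − (inhibitor area / vehicle area).

Give the remaining plates those six treatments, sampling cleaved Notch1 at 30 minutes and KLF2, HES1, HEY1 and DLL4 at two hours. Express everything relative to the common vehicle control.

Let the GI254023X result guide you, since this ADAM10 inhibitor can prevent cleavage without measurably disturbing calcium. If it behaves that way and lowers KLF2 induction, confirm with NOTCH1 knockdown, checking calcium again. If induction survives despite blocked cleavage, the DAPT result is a poor reason to buy coatings.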